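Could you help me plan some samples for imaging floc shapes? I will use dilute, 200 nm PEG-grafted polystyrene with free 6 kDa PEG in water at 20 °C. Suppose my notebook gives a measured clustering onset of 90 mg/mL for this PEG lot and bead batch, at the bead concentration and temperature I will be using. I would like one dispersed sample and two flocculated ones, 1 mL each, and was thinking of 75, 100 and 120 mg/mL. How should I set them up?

Your three concentrations are sensible, and you can prepare them directly.

Dosing short PEG goes wrong when someone borrows a figure from 100 kDa PEG and raises it only a little. Chains of 2–8 kDa appear to need far more mass, perhaps by a factor of 40–50, so a person without a measured onset should search from 15 to 150 mg/mL. Your value comes from the same polymer, beads and conditions that you will use for imaging. It already includes the effect of chain length, and it needs neither a multiplier nor a new broad search.

1. Dissolve the 6 kDa PEG to 300 mg/mL in water. Let the solution come to 20 °C, and pipette it slowly because it is viscous.

2. Prepare beads at twice the final concentration in your notebook. Onset depends on how many particles are present, so matching this keeps your value applicable.

3. For 75 mg/mL, combine 250 µL of stock with 250 µL of water. For 100 mg/mL, use 333 µL and 167 µL. For 120 mg/mL, use 400 µL and 100 µL. Make a blank with 500 µL of water.

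4. Add 500 µL of beads to each, mix gently and seal the tubes against evaporation.

5. Hold the samples at 20 °C for the waiting time used in your onset measurement. Keep the microscope stage at that temperature too.

6. Note any sediment, then transfer each sample undiluted into a sealed chamber with a wide-bore tip. Adding water at this stage could take the flocs below onset. Image near the bottom as well as in the bulk.

7. To check reversibility, dilute a spare portion of the 120 mg/mL sample threefold and look again.

Use the 75 mg/mL sample as your dispersed reference, and collect the floc images at 100 and 120 mg/mL.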